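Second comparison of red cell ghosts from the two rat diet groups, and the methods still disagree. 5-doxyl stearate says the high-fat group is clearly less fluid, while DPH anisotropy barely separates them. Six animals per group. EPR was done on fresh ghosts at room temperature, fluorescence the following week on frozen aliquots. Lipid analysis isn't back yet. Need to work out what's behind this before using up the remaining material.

My best bet is that both results are real. 5-doxyl stearate reports near the headgroups, while DPH averages over the deeper core. But I also changed storage, and possibly temperature, between methods, so I can't claim that yet.

The causes to separate, likeliest first, are these:

1. The probes sense different regions. If so, 5-doxyl should still separate the groups in thawed ghosts, while 16-doxyl should show a smaller gap. TMA-DPH, anchored near the surface, should side with 5-doxyl.
2. Freezing blurred the difference through oxidation or membrane reorganisation. If the 5-doxyl gap disappears after thawing, I need fresh ghosts for both methods.
3. Temperature differed or drifted. Outer splitting is temperature sensitive, so running one group after the other could create a gap. I'll check the run order and use one controlled temperature from now on.
4. Scattering or residual haemoglobin distorted the DPH readings. Scattering depolarises the emission, while haem quenching shortens the lifetime and raises anisotropy. I'll compare pellet colour, subtract unlabelled blanks and check that anisotropy survives twofold dilution.

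Before thawing anything, I'll plot the two measurements against each other for all twelve rats. If they correlate and the group differences point the same way, DPH may simply be less sensitive with six per group.

Then I'll thaw one aliquot from each of three rats per group, chosen at random, and split it between 5-doxyl EPR and DPH on the same day at 25 °C, alternating groups. I'll use about 1 probe per 100 lipids for EPR and 1 per 500 for DPH, with matched membrane concentrations. If the disagreement persists, the leftovers go to TMA-DPH or 16-doxyl.

The rest stays at −80 °C until the lipid analysis arrives. Higher cholesterol to phospholipid ratio or saturation should normally affect DPH too, which would point back to storage or optics. Little change would make protein effects on the spin label worth considering.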